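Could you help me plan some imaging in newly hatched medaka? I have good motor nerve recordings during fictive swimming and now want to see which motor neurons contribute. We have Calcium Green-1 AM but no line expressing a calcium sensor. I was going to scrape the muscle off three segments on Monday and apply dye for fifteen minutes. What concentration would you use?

Use 50 µg/mL in Ringer's, diluted from a Pluronic/DMSO stock, but keep the muscle. Dye probably enters through the motor axons within it, which scraping could sever. Anesthetize, skin both sides of the midbody, soak for a full hour in darkness, and wash well. Fifteen minutes may leave cells faint.

In larval zebrafish this labels most nearby motor neurons and few other neurons, though the evidence is thin and relies on a proxy dye. Medaka need their own validation, ideally by loading Rhod-2 AM into fish with GFP-marked motor neurons.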